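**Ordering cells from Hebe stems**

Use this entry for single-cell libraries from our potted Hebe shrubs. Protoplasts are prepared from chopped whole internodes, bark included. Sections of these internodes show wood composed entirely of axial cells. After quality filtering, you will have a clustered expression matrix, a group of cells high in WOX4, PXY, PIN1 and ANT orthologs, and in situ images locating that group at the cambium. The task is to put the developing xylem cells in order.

1. Read the anatomy record, because it determines whether the markers can be taken at face value. In debarked wood that contains rays, most initials are lost and ray parenchyma can rank highest for WOX4, PXY and PIN1. Such samples need microdissected endpoint references before rooting. Our wood is wholly axial, so there are no rays to mistake for progenitors, and that extra work is unnecessary.

2. Set the marker-rich group as the origin. The cambium went into the digest, and both ANT and the images support the usual reading.

3. Calculate pseudotime toward the xylem endpoints. Keep phloem on its own branch, since the cambium supplies both tissues.

4. Plot meristem and secondary-wall gene sets as routine quality control. The former should fall as the latter rise.

5. Record the order as inferred, because expression alone does not prove descent.

6. Reassess before adapting this entry to peeled stems with rays. Reports of the confusion are mixed and it may not affect every species, so check the new material directly.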